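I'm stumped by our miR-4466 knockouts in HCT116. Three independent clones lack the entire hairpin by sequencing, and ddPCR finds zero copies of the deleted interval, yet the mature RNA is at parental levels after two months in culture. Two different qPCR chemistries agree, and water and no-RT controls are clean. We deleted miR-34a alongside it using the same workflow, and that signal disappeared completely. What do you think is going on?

Your knockouts sound fine, and the signal probably comes from ribosomal DNA (rDNA). miR-4466 is short, GC-rich and poorly supported as a genuine miRNA. It's annotated on chromosome 6, but also matches the rDNA 5′ external transcribed spacer, whose hundreds of copies survive your deletion. Evidence that these repeats supply mature miRNAs is mixed, so check in your cells.

- Most likely, both assays detect a small RNA or longer transcript from that spacer. Search the mature sequence against T2T-CHM13, since older assemblies omit most rDNA, and against rRNA and tRNA, allowing mismatches.
- Less likely, a conventional hairpin produces a near-identical miRNA, which should fall with DICER loss.
- Serum RNA could contribute, so extract unused complete medium alongside a column blank.

Do the search first, then sequence small RNAs from parent and knockout, retaining multimappers and rDNA reads, since longer reads may reveal the source. To test whether it behaves like a miRNA, assay DICER-deficient HCT116 or an AGO2 immunoprecipitate, with miR-16 as your control. No AGO2 enrichment would support a fragment, but Dicer independence alone wouldn't, since spacer hairpins may bypass Dicer. Pause phenotyping until then.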